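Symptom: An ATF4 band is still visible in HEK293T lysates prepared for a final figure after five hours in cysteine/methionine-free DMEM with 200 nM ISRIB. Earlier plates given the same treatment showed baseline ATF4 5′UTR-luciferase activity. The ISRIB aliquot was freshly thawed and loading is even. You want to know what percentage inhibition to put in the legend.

Explanation: Both observations can be correct. In this medium, ISRIB can suppress the reporter completely and endogenous ATF4 only partly. The reporter responds weakly to starvation and can exaggerate the block even if it performs well under ER stress. The mechanism is unresolved, and the evidence covers only one cell line and dose.

Action: Take the percentage for ATF4 protein from the blot.

1. Repeat with unstressed, starved and tunicamycin groups, each with and without ISRIB. Sample both assays at five hours to exclude timing differences.
2. Look at reporter fold induction before converting to percentages.
3. For each assay, compute 100 × (S − I)/(S − U), where S is stress alone, I is stress with inhibitor, and U is no stress. Withhold the percentage if the denominator approaches replicate noise.
4. List protein and reporter inhibition separately in the legend.

If the band persists: A blocked tunicamycin response shows that the aliquot works. Persistent eIF2α phosphorylation is expected because ISRIB acts downstream. Investigate further with a dose series and measurements of ATF4 mRNA and protein decay.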